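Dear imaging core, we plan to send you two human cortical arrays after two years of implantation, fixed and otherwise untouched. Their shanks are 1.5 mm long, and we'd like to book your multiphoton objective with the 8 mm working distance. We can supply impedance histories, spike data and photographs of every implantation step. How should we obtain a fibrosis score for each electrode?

Users usually fear striking the shanks, but that objective leaves ample clearance.

The harder part is that our standard readout, second-harmonic generation, would identify scar by collagen alone in a specimen altered by surgery. A distinction that holds in one state can vanish in another. Neutrophils outshine monocytes in healthy LysM-EGFP reporter mice, for example, yet a brightness cutoff mixes them up in Listeria-infected spleen.

For your arrays, the change is removal. Normal pia, also rich in collagen, can come along and cover tips that had been in cortex, making your scores too high.

Please send the photographs showing the untouched surface and each array's orientation. We'll collect tiled stacks before cleaning, trace vessels facing the tips, and overlay their mirror image on the pre-insertion view. Coinciding paths indicate original pia, though the method has had little validation. Send spike data too, including late sessions. Large spikes in matched regions support pia displaced at explantation, whereas poor recordings cannot distinguish this from failed penetration.

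We'll separately look for cellular tissue without clear vessels extending from the base along the shanks, which suggests new growth. Each covered electrode will be labelled pial, probably fibrotic or unresolved, with pial tissue excluded from your scores.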